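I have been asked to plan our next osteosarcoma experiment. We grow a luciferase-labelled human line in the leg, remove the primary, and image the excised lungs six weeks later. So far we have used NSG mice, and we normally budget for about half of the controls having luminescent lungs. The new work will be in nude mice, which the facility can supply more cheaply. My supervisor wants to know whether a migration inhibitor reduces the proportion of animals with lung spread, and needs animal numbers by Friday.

I could shave a little off our usual rate, but that rate is incidence multiplied by detection sensitivity. A new host might have metastases just as often, yet keep them all too small to see. Extra mice would then only give me extra dark lungs. I will make histology the primary endpoint.

First I need about ten untreated nudes, ideally beside some NSG mice, resected at matched tumor volume. Later surgery would warn me of smaller deposits. I will image every lung, fix them all, and read evenly spaced H&E sections, recording incidence, focus count and size separately. Negative lungs get further levels.

With histological incidences a and b in controls and treated mice, and mean m, 80% power at two-sided 5% significance needs this many per arm:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Assuming 50% against 20%, Friday's provisional answer is 39 evaluable mice each.

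The concern comes from limited Ewing sarcoma work, and laboratories differ. I will check our line by counting how many histology-positive pilot lungs also glow.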